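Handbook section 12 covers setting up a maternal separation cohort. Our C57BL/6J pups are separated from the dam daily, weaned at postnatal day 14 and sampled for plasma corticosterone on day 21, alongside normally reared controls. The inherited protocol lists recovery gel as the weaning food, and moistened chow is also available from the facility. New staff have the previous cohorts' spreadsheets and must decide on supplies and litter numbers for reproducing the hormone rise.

Most people would take whichever soft food is handy and reuse the old sample size. However, moistened chow can erase the rise obtained with low-protein, vitamin-free gel.

1. Choose the diet first. Use gel alone to reproduce the rise, and report combined separation and nutritional stress, since malnutrition may contribute. Use complete chow for adequate nutrition, expecting near-control weight and resting corticosterone.
2. Match the product, composition sheet, amount, feeding window and chow access, because formulations change. Supply one cup for up to four pups, or two for larger litters, replaced every two to three days.
3. Agree on growth-related humane endpoints. Record rescue chow as a treatment change, since it can weaken the effect.
4. Pilot each candidate diet against controls with several litters, because the evidence is limited and even discounted effects do not transfer. Allow 16 × (SD of litter means/difference)² litters per group for 80% power at two-sided α = 0.05.
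5. Include unseparated pups weaned early onto the same food, to isolate separation.
6. Plot corticosterone against weight by diet and sex. A rise confined to underweight pups suggests a nutritional contribution.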